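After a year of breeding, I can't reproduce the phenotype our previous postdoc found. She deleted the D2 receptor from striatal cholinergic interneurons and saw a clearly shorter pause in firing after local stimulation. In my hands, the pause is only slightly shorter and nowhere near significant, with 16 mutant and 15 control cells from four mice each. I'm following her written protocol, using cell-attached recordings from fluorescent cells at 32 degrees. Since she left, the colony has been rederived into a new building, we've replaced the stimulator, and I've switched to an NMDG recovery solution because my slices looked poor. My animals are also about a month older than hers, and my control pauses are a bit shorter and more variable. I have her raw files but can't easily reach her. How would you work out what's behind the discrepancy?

My best bet is that your stimulation evokes less dopamine release than hers did, leaving little D2-dependent pause for the knockout to remove. Your shorter, more variable control pauses point that way. I'd test this first by recording control cells before and after about 10 minutes in 5 µM sulpiride. If the pause barely changes, the problem is in the preparation. If it shortens clearly, look at the mice or the sampling.

Before that, spend an afternoon running her raw files and yours through the same analysis, blind to genotype. Compare baseline firing, and normalize pauses to the baseline interspike interval, since faster cells pause more briefly. Check whether her effect holds per mouse and falls within your confidence interval. With four mice per group, you may simply be estimating a modest effect that she overestimated.

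If sulpiride does little, start with the stimulator. The same dial setting can deliver a different stimulus, so check constant current versus constant voltage, pulse width, polarity and batteries, and measure the output across a resistor. Then run an intensity series with a fresh electrode, matching her distance and striatal region, since the D2 pause is most prominent dorsomedially. Make sure no nicotinic blocker is present unless she used one, because much locally evoked dopamine release depends on those receptors. If that fails, try mice of her age, cutting one hemisphere her way and one with NMDG. Younger tissue may also solve your slice quality problem.

If sulpiride works in controls, try it in mutants, where it should do nothing. An effect there suggests incomplete deletion or a mix-up during rederivation. Look cell by cell, because with some Cre drivers many fluorescent cells escape deletion, and pooling them with true knockouts shrinks the effect. Regenotype for Cre and the floxed and deleted alleles, including controls, since germline deletion could also narrow the difference. Drd2 RNAscope in ChAT-positive cells, probing the deleted region, would show what fraction have lost it.

Once the assay and mice check out, repeat blind with littermates, sizing the cohort for a smaller effect than hers.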